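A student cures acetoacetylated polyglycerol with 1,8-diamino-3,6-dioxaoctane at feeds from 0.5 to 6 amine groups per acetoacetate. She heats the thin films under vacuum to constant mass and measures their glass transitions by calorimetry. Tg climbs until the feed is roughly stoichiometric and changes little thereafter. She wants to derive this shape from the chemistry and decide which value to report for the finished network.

Each acetoacetate condenses with one amine group to give an enamine. At a feed of r amines per acetoacetate, the fraction of sites in bridges can be at most r while r is below 1, so Tg initially rises with feed.

Above 1, many diamines attach at only one end. During heating, transamination converts two such pendant groups, P, into one bridge, B, and one free diamine, D. At equilibrium, K = [B][D]/[P]², so [P] = √([B][D]/K). Vacuum drives [D] toward zero, and [P] follows. All overfed films therefore approach about the same network.

This derivation can fail when a pendant amine has a favorable ring available. With 1,3-diaminopropane, it probably attacks its own enamine to form a six-membered aminal, which survives stripping, links nothing and lowers Tg.

The ring contains n + 3 atoms, where n counts the atoms between the nitrogens. Her diamine has eight, giving an unfavorable eleven-membered ring, so the derivation holds. She should average Tg across the level region and report that plateau with its scatter.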